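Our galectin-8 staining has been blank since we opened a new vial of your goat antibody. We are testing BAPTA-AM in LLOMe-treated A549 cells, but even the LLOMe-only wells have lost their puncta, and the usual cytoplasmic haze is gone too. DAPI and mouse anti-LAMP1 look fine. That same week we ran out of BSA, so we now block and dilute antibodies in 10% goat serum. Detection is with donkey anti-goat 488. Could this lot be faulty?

The goat serum is a much likelier culprit than the lot. Its goat IgG soaks up your donkey anti-goat secondary, which explains why both puncta and haze vanished while mouse anti-LAMP1 still works.

- Block and dilute in 5% normal donkey serum or 1 to 3% IgG-free BSA, and remake both antibody dilutions.
- Use fresh samples, since goat IgG left on the old ones can add background.
- To confirm, stain LLOMe-only wells with the new vial, comparing goat serum with the replacement blocker.

If both stay blank, test the secondary with another goat primary. If that works, check the vial's reconstitution and request a replacement, quoting the lot number. Once the control puncta return, repeat the BAPTA-AM comparison, as the blank runs can't be interpreted.

In that repeat, add galectin-3 as your main damage marker, since BAPTA-AM can block galectin-8 recruitment while damage persists. This is uncertain for LLOMe, so score each separately and suspect failed recruitment if only galectin-8 falls.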